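How can a working enzyme give no signal? Domains that activate amino acids are often tested by isotope exchange, which requires their reaction to run backwards. Some functional domains appear dead, probably because they hardly reverse.

Likewise, sequencing small RNAs can miss a virus infecting most plants in a pool, possibly because the plants chop little of it into fragments. Each method relies on a second process that true positives may lack.

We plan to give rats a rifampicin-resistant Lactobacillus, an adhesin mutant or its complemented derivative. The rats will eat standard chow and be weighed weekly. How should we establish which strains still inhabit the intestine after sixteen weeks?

Droppings are the convenient sample, but they too impose a second process, and so can undercount. Shedding stands where reversal and fragment production stood, although no mechanism is shared. A resident mutant might be declared lost, and its repair unsuccessful.

In mice, enterobacteria can remain inside after months of negative feces, and a complemented strain no longer detected there can have wild-type intestinal loads. The cause is unknown, and for rat lactobacilli this is only a suspicion. To settle it, necropsy all rats at week sixteen, whatever their droppings show. Plate weighed contents of the proximal small intestine, ileum, cecum and colon separately on rifampicin agar, alongside a final dropping, and assess persistence and rescue from the segment counts.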